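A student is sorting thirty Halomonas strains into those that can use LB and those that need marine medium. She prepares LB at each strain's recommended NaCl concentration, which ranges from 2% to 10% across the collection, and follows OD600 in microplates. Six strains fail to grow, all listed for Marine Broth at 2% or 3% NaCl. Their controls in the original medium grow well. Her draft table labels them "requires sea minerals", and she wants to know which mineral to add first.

All six failures occurred at low NaCl concentrations borrowed from a different base medium.

**1. Why does that undermine her label?**

Halomonas salt requirements shift with the medium and are often higher in LB, so these strains may simply need more NaCl. Marine Broth's other salts raise its total salinity, which may contribute, although the mechanism is unknown.

**2. What should she try first?**

She should use 80 g total NaCl, 10 g tryptone and 5 g yeast extract per litre, without supplements. Most failures of this kind can be expected to grow at that level. LB with 20 g total NaCl per litre is the fallback. She should incubate at 28 °C or 37 °C, whichever is closer to the recommendation, include Marine Broth controls, and wait up to 14 days from frozen stock.

**3. What can her table then say?**

A strain that grows, and grows again on subculture, is listed as using LB at that NaCl concentration. One that fails at matched, 2% and 8% NaCl stays in its original medium. It earns a mineral label only if adding that mineral restores growth.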